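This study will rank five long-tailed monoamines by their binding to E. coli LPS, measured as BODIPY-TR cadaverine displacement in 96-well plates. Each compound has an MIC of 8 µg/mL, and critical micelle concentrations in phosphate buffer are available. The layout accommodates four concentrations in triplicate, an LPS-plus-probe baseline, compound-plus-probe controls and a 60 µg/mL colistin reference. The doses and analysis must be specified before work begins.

The long tails make these amines surfactants, which may form probe-quenching micelles with LPS. Signals can therefore drop from about twice the MIC, even below the critical micelle concentration and despite normal LPS-free controls. Because substantial displacement can occur at a quarter of the MIC, we will test 1, 2, 4 and 8 µg/mL. This provisional range will be lowered if an LPS-containing pilot extending to 32 µg/mL peaks early. Declines exceeding replicate error will be reported but excluded from fits, and ranking will use rising responses at matched molarity.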